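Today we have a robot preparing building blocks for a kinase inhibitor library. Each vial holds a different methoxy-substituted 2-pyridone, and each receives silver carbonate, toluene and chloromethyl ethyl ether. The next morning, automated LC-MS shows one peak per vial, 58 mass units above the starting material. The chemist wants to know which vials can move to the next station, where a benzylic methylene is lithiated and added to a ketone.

You cannot release any yet, because alkylation on nitrogen adds exactly the same mass as alkylation on oxygen. You learned that silver in a non-polar solvent selects oxygen, but with this reagent the preference can reverse completely. Read each lone peak as probably the N-isomer.

So take carbon spectra. The methylene attached to the pyridone appears near 91 ppm on oxygen and around 71–78 ppm on nitrogen.

Then reprogram the robot, keeping it ventilated, since the chloride is a volatile carcinogen. Leave out the silver. Dispense fresh pyridone in dry DMF at 0.3 M, two equivalents of diisopropylethylamine and three of the chloride, and allow three hours at room temperature. You can hope for roughly four parts O to one part N, which you separate on silica.

Why fuss over a group we will remove later? Because the N-isomer can give a beautiful purple anion and no ketone adduct. These expectations rest on very few compounds, so check the isomer and try one small addition for each ring system.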